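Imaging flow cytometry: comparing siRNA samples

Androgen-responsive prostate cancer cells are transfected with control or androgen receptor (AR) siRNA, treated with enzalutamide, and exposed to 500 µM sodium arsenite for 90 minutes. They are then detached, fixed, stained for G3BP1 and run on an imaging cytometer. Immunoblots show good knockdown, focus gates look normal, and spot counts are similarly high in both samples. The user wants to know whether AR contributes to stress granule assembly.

Repeat the run with about 20 µM arsenite after enzalutamide, and fix at 30, 60 and 75 minutes. Enzalutamide makes AR-positive cells respond to this otherwise inactive dose, and knockdown slows that response. The present settings hide the effect twice over: it disappears beyond roughly 100 µM, and depleted cells catch up by about 75 minutes. Acquiring more events will fix neither problem.

1. Prepare both siRNA groups with 24 hours of 10 µM enzalutamide or vehicle.
2. Find your working dose in the control-siRNA group, using 60 minutes of 0, 10, 20, 50 and 100 µM arsenite. Keep the lowest that clearly raises spot counts with enzalutamide while vehicle samples stay at baseline. Do not aim for a half-maximal vehicle response, which overshoots for sensitized cells.
3. Check that enzalutamide alone also stays at baseline. If arsenite alone produces spots, go lower.
4. Stress a separate sample for each time point. Keep detachment brief and identical, and count it toward the time before fixation. Move the times if your controls assemble unusually quickly or slowly.
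5. Apply one spot mask and one granule-positive gate throughout. Compare knockdown against control within the combined treatment, expecting fewer positive cells at 30 and 60 minutes and similar fractions near 75.
6. Retain a high-arsenite tube for each group only as proof that it can make granules.
7. Blot for G3BP1, YTHDF3, YB-1 and CAPRIN1 to exclude loss of granule components.
8. Add a protein degrader arm and confirm that AR mRNA remains. The siRNA removes both RNA and protein, so normal assembly with the degrader suggests that the transcript contributes.

Record a gap that closes as a delay, without calling AR essential. These settings originate from just one prostate line and one siRNA, so validate them with a second siRNA. Do not expect sensitization in AR-negative cells or with docetaxel or olaparib in place of the antagonist.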